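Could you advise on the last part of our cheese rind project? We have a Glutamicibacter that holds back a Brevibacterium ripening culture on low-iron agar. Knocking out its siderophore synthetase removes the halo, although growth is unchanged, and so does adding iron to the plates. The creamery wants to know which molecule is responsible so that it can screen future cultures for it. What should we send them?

Tell them that inhibition needs that gene and low iron, but the molecule is still unknown. Both treatments could also silence a different inhibitor tied to the siderophore pathway, leaving them screening for the wrong thing.

Isolate the siderophore, verify purity by HPLC, and test amounts around what your strain secretes against Brevibacterium on your original agar. Include solvent and iron-saturated controls. Then compare extracts from several iron-poor media on that agar. Ample siderophore without a halo suggests it isn't enough. Recommend it only if natural amounts match the halo and activity purifies with it.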